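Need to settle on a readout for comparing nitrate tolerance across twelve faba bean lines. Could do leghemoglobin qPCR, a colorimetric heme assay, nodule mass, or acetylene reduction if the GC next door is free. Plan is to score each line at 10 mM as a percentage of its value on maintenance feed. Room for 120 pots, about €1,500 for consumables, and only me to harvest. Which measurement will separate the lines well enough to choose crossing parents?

I'd use nodule dry mass per plant. It responds strongly to nitrate, costs almost nothing, and lets you freeze washed roots and pick them later. Leghemoglobin qPCR adds cost and noise, while acetylene reduction is too time sensitive for one person harvesting 120 pots.

Your limit is replication. Five pots per line per treatment, with 25% variation between plants, gives each ratio a relative standard error of about 16%. That should separate the extremes, but not neighboring lines.

- Grow one plant per pot in five randomized blocks, with the same inoculant. Compare 0 with 10 mM nitrate, balancing potassium and watering to drainage.
- Leave any nitrate out of the maintenance feed, since effective nodules will supply the nitrogen. Even 0.5 mM can lower leghemoglobin transcripts in Lotus, and a repressed baseline would flatter sensitive lines. This may not hold for faba bean or for mass, so check 0.5 mM separately when you retest.
- Harvest at five to six weeks, one block per day, and dry nodules and shoots at 65 °C to constant weight.
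- Test the line by nitrate interaction on log mass. Choose parents on both percentage retained and absolute mass at 10 mM, since poor nodulators can look deceptively tolerant.

Mass can persist after fixation stops, so slice a few fresh nodules per plant and score pink versus green. Then retest the best three or four lines with more replicates. I'd spend the money there on ¹⁵N-labeled nitrate and isotope dilution with a nonfixing reference, which shows whether they keep fixing. The heme assay is the cheaper fallback.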